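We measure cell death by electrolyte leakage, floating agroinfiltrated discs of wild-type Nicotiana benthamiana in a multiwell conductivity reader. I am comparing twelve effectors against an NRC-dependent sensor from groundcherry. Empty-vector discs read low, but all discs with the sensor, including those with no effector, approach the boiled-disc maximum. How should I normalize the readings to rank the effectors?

Your sensor gives nearly maximal leakage without an effector, so normalization has no signal to recover. It may be activating the host's own NRC helpers, which a weaker promoter may not prevent. Express it alone in nrc2/3/4 plants. If leakage falls to background, test groundcherry NRCs in that knockout. Choose one that reads low both alone and with your sensor, yet supports a known compatible sensor and effector. Then cut discs from knockout leaves co-infiltrated with sensor, that helper and each effector, and compare them with sensor plus helper alone.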